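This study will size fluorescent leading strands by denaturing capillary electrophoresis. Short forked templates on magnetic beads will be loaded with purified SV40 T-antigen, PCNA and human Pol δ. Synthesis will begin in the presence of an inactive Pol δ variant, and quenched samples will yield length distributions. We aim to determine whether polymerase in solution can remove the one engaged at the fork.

The primary outcome will be the time at which strands stop growing. One batch of assembled, washed beads will be split to receive no polymerase, 30 nM inactive Pol δ or 30 nM active Pol δ. Further portions will receive other inactive doses. We will sample from early growth through the plateau and plot median extended length, choosing a template long enough to avoid early runoff. Variant added before assembly must inhibit, or we will verify the stock.

Final peak positions alone will not be used. Active enzyme can resume abandoned strands while inactive enzyme cannot, which creates a difference without any removal. Nor will the seconds-long lifetime of isolated Pol δ–PCNA serve as a reference, since it persists for minutes with T-antigen when pauses are counted.

Inactive Pol δ does not dislodge the resident from these pre-assembled replisomes, so we expect normal early growth and a common plateau across doses. We will interpret that as consistent with replacement after departure, and reserve displacement for arrest that precedes stopping in the polymerase-free wash buffer arm.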